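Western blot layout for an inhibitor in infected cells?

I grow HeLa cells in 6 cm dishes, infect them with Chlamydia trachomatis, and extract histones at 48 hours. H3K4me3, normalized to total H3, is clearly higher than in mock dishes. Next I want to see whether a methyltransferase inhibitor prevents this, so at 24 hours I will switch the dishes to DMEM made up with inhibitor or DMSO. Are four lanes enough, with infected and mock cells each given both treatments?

Best answer: The methylation in a 48-hour extract depends on when the cells were last fed. New medium at 24 hours partly suppresses the rise caused by infection. Your DMSO comparison would be fair, but the inhibitor would have less signal to remove, and none of your four lanes would reveal that.

Instead, take a little medium from each dish, mix in inhibitor or DMSO, and return it to the same dish. Add lanes for infected and mock dishes left untouched. Check that DMSO preserves the untouched increase before judging the inhibitor.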